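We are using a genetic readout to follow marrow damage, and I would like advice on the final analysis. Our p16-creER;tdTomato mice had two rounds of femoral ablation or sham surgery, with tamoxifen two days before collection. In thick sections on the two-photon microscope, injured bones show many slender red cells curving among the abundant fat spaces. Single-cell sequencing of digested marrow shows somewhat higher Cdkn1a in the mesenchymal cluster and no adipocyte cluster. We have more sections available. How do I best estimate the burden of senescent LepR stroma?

Those slender curves may be the fat cells themselves. An adipocyte's cytoplasm and nucleus are pressed into a rim around its droplet, so a labeled one can resemble a stromal cell hugging a fat space. Repeated injury drives stroma toward fat, and p16 signal in this setting appears to lie mainly in adipocytes.

The missing cluster offers no reassurance. Dissociation loses most mature adipocytes, so your sequencing and imaging sample different populations. Cdkn1a can rise in the recovered cells while most tissue signal belongs to fat.

1. Stain the remaining sections for perilipin and LepR. Check antibody penetration, and analyze only depths where both stains work.
2. Add a nuclear stain and follow each red cell through the stack. Decide whether its nucleus belongs to the cell enclosing the perilipin-lined droplet or to a separate neighbor. This decision affects the answer most.
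3. Assign cells to adipocytes, perilipin-negative LepR-positive stroma, or other. Include unlabeled cells, because Tomato reports p16 in your design and you need denominators.
4. For each animal and type, measure total cells, N, and red cells, P, per marrow volume.
5. Divide each P by the total number of red cells to get that type's share of the signal. Divide it by its own N to get the labeling rate.
6. Compare N and rates with shams within each sex, as females may build up more fat. A larger adipocyte population labeled at the usual rate reflects composition. Increased stromal senescence requires, at minimum, a higher stromal rate.

Report that stromal rate as your estimate of p16 reporter labeling in stroma, with the adipocyte figures beside it. Evidence for adipocyte predominance is narrow, and your counts may reveal a real stromal minority. Labeling alone establishes neither functional senescence nor an effect on repair, and this reporter does not show the adipocytes' ancestry.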